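A plant geneticist would naturally assume that if a silencing RNA still bleaches the tissue around leaf veins, its movement between cells is sound. I've been reading that real movement mutants can pass this test, probably because the RNA also uses sap and channels that the mutation largely spares.

My other reading concerned a piece of the protein Alix that attaches to its partner in two places. Break one attachment and the proteins still purify together, so the mutant seems to bind normally. Both losses hide behind something that still works.

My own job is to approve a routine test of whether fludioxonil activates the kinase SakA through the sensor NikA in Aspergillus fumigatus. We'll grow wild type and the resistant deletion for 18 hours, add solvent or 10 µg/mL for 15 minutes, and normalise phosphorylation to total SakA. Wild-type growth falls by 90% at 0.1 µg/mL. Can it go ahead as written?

Again I have one component missing and a signal that can't tell me its source, so a surviving route would disguise the loss. Phosphorylation is my bleaching or copurification, and NikA my broken connection. Our dose is a hundred times the 90% inhibitory concentration, and at that excess the mutant responds. I could wrongly write NikA off.

I couldn't have deduced the boundary from my reading. It's a fact of this system that signaling needs NikA at one and ten times that concentration and partly does without it at a hundred, by means still unknown.

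So I'll amend the plan before approving it. Both strains get solvent and 0.1, 1 and 10 µg/mL, each measured against its own baseline. The lowest doses that clearly activate wild type will decide whether NikA is required.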